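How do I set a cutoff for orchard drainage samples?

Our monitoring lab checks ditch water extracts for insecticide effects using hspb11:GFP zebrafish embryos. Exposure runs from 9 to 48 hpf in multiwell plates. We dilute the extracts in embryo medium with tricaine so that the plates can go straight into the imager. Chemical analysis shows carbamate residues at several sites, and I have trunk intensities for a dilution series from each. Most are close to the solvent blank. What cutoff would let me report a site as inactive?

The tricaine in your dilution medium is the detail that matters, because it means the embryos were anesthetized for the whole exposure. Carbamate insecticides inhibit acetylcholinesterase and overstimulate muscle, and that hyperactivity appears to be what the reporter detects. Tricaine abolishes induction by such inhibitors. A contaminated sample can therefore look just like a blank, and no cutoff will rescue these plates.

Repeat the exposures with embryos that can move.

1. Prepare extract and solvent blank, each with and without tricaine, and allow 20–30 embryos per group. Standard tricaine is about 640 μM. Include a known acetylcholinesterase inhibitor as a positive control.
2. Expose from 9 to 48 hpf in wells that leave room for movement. Look for increased twitching, and record deaths.
3. Anesthetize the tricaine-free groups only when you are ready to image. Measure the trunk in a uniform orientation, taking muscle and notochord together.
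4. Calculate fold induction as the mean for the extract divided by the mean for the blank with the same anesthetic treatment. A strong response is only around threefold. An activity-dependent response will be above one without tricaine and near one with it.
5. Choose a cutoff beyond the scatter of your blanks, such as 1.5-fold. Find the concentration that reaches it in the tricaine-free series, and compare that with the lethal concentrations. Use a fit that allows the signal to fall again at high doses.

If you also want to assess muscle injury, examine birefringence under polarized light. Prolonged tricaine lowers birefringence by itself, so your existing embryos would mislead you there too.

Even after the repeat, describe a negative site as showing no reporter induction at the concentrations tested. Pollutants that impair movement without overexciting muscle can escape this assay.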